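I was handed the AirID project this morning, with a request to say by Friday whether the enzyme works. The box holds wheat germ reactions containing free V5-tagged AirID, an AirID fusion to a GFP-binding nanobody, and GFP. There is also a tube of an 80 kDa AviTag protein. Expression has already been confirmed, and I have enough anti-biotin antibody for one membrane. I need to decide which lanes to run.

My habit from TurboID would be to look for the enzyme labelling itself, but free AirID shows no such band even when active, so a blank would tell me nothing. I need other proteins as targets. I'll incubate the AviTag protein with biotin and ATP, with and without AirID, and read catalysis at 80 kDa. For proximity labelling, I'll compare GFP mixed with the nanobody fusion against GFP mixed with free AirID. The fusion might pick up biotin too, but my answer will rest on the substrate and GFP bands.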